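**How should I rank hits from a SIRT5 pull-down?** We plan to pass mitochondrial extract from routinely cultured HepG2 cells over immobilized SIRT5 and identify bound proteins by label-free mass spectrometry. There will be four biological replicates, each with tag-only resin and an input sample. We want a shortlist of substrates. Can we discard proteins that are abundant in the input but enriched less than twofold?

**Best answer:** Most people would worry about sticky mitochondrial proteins, but your tag-only resin accounts for those.

I'm more concerned that you're asking an enzyme to recognise material that its cellular counterpart has had days to work on. A finished product often binds more weakly than a substrate does. Here, endogenous SIRT5 may have desuccinylated its best targets so thoroughly that they fall below your cutoff. Input abundance would look normal, and you would discard just the proteins you wanted.

For SIRT5 this is a suspicion, since the evidence for the effect is thin and comes from another sirtuin. Test it before fixing a threshold, by letting acylated proteins build up in the living cells. An inhibitor added during extraction only preserves what is left.

Split each replicate into vehicle and nicotinamide arms, starting at 10 mM for 24 hours. In a pilot, check viability and whether succinylation rises, and adjust the exposure accordingly. Bind both extracts without added NAD⁺, and normalise every protein to its own arm's input, because treatment can shift abundance. Prioritise proteins whose capture rises for a direct deacylation assay, and drop nothing on the untreated arm alone.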